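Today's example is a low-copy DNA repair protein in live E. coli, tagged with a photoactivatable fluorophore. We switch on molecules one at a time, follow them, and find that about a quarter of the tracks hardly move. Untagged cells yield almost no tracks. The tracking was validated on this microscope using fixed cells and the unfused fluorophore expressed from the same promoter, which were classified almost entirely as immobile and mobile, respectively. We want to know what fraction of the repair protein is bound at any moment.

Now, when should a motionless spot worry you? It should worry you when someone counts faint foci in a few frames and compares them only with untagged cells. Free fluorescent protein can pass that test in roughly 30% of cells, often just where you would expect a fork. In that situation you need the fluorophore alone, made from the same promoter, and you believe only the excess over it. You also need non-replicating cells to show replication dependence, and proteins of known stoichiometry to tell you what you could have detected. Not every lab sees the same background, which is why you check it on your own instrument.

But look at what we were told. On this instrument, with this promoter, the free fluorophore comes out as mobile. The tracking already separates free molecules from stationary ones, so our immobile population isn't that background. We can get on with the ordinary analysis.

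Start by linking localisations into tracks, using the same settings as in the validation. Keep activation sparse, so that you don't join two different molecules together.

Next, keep the tracks that meet the validated minimum length, and calculate an apparent diffusion coefficient for each. In two dimensions, that is the mean squared single-frame displacement divided by four times the frame interval. Even a fixed molecule gives a value above zero, because every position has some error.

Then apply the threshold established with the fixed cells and free fluorophore. Divide the number of immobile tracks by the total number of accepted tracks. Repeat with independent cultures, and report the spread among them.

Here the answer is about a quarter, and for a DNA repair protein we read that in the usual way, as the apparent bound fraction. We have no need to build another control strain or subtract a large background. If you later wanted to say that those molecules sit at replication forks, that would be a new question for a new experiment.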